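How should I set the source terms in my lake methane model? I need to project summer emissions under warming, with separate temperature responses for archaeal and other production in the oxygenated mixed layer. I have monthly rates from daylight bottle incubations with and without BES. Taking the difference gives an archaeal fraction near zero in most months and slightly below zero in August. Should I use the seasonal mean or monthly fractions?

Each BES rate arises from the original production, less what the inhibitor stopped, plus anything it stimulated. In oxygenated water under light, that last term can exceed the entire control rate. Your monthly differences are therefore eM − S, with M the methanogenic rate, e the inhibited fraction and S the added net production.

Neither averaging choice recovers M. Values near zero could reflect few methanogens or substantial inhibition offset by stimulation. Such cancellation is inferred, but ignoring it could put production under the wrong temperature response.

Use the unamended rates for total net production and treat the split as unknown. Run the projection across archaeal fractions from zero to one, and report the spread.

To narrow it, measure mcrA and methanogen 16S rRNA genes and transcripts at the start and end of unamended incubations on several dates. Sensitive assays that find nothing justify a small archaeal term. Expression with a BES decrease justifies including one, but does not fix its value. Do not use August to correct the other months, because stimulation varies within a lake.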